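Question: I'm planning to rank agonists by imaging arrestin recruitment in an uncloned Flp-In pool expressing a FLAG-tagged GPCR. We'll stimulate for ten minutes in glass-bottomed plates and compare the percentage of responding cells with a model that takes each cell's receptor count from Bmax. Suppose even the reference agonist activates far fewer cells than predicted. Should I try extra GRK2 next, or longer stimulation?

Best answer: Look first at the step where a bulk measurement becomes a property of every cell. A total can be shared evenly or concentrated in a minority, and assuming even shares exaggerates how many members take part whenever some have none. Bmax is your total. If only part of the pool supplies it, the model predicts too many responders and gives each too few receptors, and you could blame arrestin coupling for the shortfall.

One integration site plus drug resistance doesn't make a pool behave like a clone. Some receptors express evenly, while another can span undetectable to very high levels, for unknown reasons.

So co-stain before changing the assay. Label surface FLAG on chilled live cells before warming and stimulating, define positives against parental cells, and count by nuclei so that dark cells are included. Compare recruitment in positive and negative cells within each well. While waiting, treat the shape as unknown and run both your narrow model and broad mixtures with up to half the cells negative, keeping the mean fixed. Move on to GRK2 or timing if clearly positive cells also respond poorly.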